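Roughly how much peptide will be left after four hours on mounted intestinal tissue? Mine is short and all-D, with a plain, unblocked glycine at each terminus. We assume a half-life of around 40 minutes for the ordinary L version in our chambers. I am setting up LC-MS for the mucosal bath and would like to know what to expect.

Most people would start by assuming that an all-D peptide stays largely intact. But glycine has no handedness, and peptidases can still clip it off next to D-residues. Instead, double the L half-life and use fraction remaining = 2^(−t/half-life). For you, that is 2^(−240/80), or about 12%, so calibrate down to 1%. Watch for trimming at either end or both, since the main fragment may switch. Evidence for doubling is limited and inconsistent across labs, so check it with several samples during the first 160 minutes.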